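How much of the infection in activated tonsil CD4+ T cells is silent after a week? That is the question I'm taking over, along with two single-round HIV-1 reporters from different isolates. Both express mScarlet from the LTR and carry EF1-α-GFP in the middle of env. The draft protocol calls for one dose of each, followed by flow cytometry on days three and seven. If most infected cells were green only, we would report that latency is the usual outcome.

First I must compare each reporter's tat/rev RNA with its unmodified parent's. The middle of env is inside the intron separating the tat/rev coding exons, and a cassette there can deplete both proteins. A provirus short of Tat can stay silent, so a large green-only population could be something we built into the vector. The effect isn't consistent across laboratories, which means I need measurements from these particular plasmids.

I'll transfect both reporters and both parents under identical conditions and harvest them together. I'll treat the RNA with DNase and include controls without reverse transcriptase, because plasmid carryover would inflate gag. The RT-qPCR will cover spliced tat, spliced rev, combined tat/rev and gag.

For each spliced target, ΔCt is its Ct minus the gag Ct. With amplification efficiencies near 100 percent, the level relative to the parent is 2^−(reporter ΔCt − parent ΔCt). Values around one mean I keep that design. Values far below one mean I move EF1-α-GFP downstream of the second coding exons and run the assays again. I'll look at the individual transcripts then too, since a healthy combined signal can hide low rev.

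It would be easier to supply Tat and watch for red cells, but that wouldn't answer the question. Extra Tat increases active infection whether the cassette is intronic or downstream.

The single dose also has to go. In unstimulated CEM-SS cells, the latent share shrinks with increasing inoculum, perhaps because several proviruses supply more Tat, so I'll titrate in the tonsil cells as well. Total infection will be the percentage of live cells showing either color. The active fraction will be mScarlet-positive cells divided by all infected cells.

For each accepted reporter, I'll plot active fraction against total infection on both days. I'll then report the day-seven silent fractions at an infection level that both constructs reach, stating that level beside them.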